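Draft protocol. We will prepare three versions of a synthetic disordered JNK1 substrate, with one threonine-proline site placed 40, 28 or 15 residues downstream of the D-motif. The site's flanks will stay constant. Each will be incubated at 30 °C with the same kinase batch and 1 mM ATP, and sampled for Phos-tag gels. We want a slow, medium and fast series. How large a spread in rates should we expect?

Comments. The whole series rests on the length of a connection, while the reacting group stays the same. Where a flexible connection already gives good access, shortening it can achieve surprisingly little. These three substrates may therefore be nearly indistinguishable, and you could wrongly conclude that docking isn't working.

In c-JUN, JNK1 rates depend little on distance over roughly 13 to 43 residues downstream. They depend mainly on the flanks and the acceptor, with serine faster than threonine. Placement has its strong effect upstream, where sites are suppressed. Expect a narrow spread, but treat that as provisional, because your scaffold is new and results elsewhere are mixed. I suggest these changes.

1. Keep the 15 and 40 versions to test distance directly.
2. At position 28, compare threonine with serine in identical flanks. The serine should be faster.
3. At that same position, try a second set of flanks with each acceptor.
4. Fit the phosphorylated fractions to 1 − exp(−kt), in replicate, and confirm that they approach completion.
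5. Choose the slow, medium and fast substrates from those measured constants.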